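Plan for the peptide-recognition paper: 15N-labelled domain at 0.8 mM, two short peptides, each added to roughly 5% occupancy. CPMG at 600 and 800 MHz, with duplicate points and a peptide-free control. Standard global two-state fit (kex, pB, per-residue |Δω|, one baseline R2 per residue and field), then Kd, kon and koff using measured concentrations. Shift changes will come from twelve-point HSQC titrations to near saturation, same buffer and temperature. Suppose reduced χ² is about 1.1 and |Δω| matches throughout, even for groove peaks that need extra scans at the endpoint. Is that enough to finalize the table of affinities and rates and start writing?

The groove peaks that need extra scans are weak just where the domain is almost entirely bound. A short peptide adds little mass, so slower tumbling is an unlikely explanation, and dilution would weaken every peak. Residual exchange with free domain could account for it, but so could motion within the complex.

That distinction matters because a single baseline R2 assumes that both states relax similarly, or that their difference is small beside the exchange rate. If the bound groove moves among conformations, magnetization decays faster during each visit to the bound state. The fit can absorb that loss into the baseline, kex and pB while leaving |Δω| nearly right. Matching shifts and a reduced χ² of 1.1 therefore support the identity of the minor state without securing its population or lifetime. Duplicates measure only noise, and the peptide-free control cannot reveal motion confined to the complex.

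Any population error is then magnified in Kd. At 0.8 mM domain and 5% occupancy, bound peptide is 40 µM. If Kd were 100 µM, free peptide would be only about 5 µM, obtained by subtracting 40 from 45. Underestimating pB by a tenth would roughly double Kd and halve kon. Tighter binding makes this worse.

Hold the table for two things. First, record CPMG on each titration endpoint, with enough added peptide that further addition no longer changes the linewidths. If groove relaxation exceeds that of the free domain by an amount negligible beside kex, keep the fitted koff. Otherwise, refit with bound-state relaxation constrained by those measurements, omitting residues with substantial dispersion of their own. Second, take Kd from the titrations, or from a lower-concentration binding measurement if the curves are essentially stoichiometric, and calculate kon as koff divided by that value.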